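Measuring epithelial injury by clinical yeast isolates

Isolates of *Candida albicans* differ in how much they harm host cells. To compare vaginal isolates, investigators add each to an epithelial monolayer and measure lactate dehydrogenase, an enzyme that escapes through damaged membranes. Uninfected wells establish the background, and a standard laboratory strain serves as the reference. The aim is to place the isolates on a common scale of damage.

The infection medium must let the fungus form hyphae. In serum-free DMEM, most vaginal isolates filament poorly and can appear harmless even though the reference performs well. Use serum-free, phenol red-free RPMI-1640 instead, adding one yeast per 100 epithelial cells for 24 hours. Percent relative damage is 100 × (isolate − uninfected)/(reference − uninfected), and isolates commonly reach a tenth to a third of the reference. Because the evidence is limited to vaginal isolates on A431 cells, compare media before adopting other systems, checking for hyphae and reproducible release above background.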